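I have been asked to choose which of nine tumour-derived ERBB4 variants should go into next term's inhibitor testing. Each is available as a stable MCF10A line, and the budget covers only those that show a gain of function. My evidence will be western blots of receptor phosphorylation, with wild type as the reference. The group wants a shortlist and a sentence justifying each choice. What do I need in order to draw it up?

My default would be to starve overnight, give neuregulin for 10 minutes and drop whatever resembles wild type, but that would throw away real candidates. In MCF10A cells, S303F, E452K and L798R all resemble wild type under that treatment despite being activating. No amount of careful inhibitor work could recover a variant I had already excluded.

The shortlist therefore depends mostly on how I culture the cells before lysis. I will keep every line for eight days in medium with 10% serum and no EGF, in one set with 50 ng/mL neuregulin-1β and one without. Wild type and an S303F positive control go in both sets. I need early vials at matching passages, since ten or more weeks in EGF medium erodes wild-type expression while sparing S303F.

Next I will blot for phospho-ERBB4, total ERBB4 and actin. A stronger phospho band against actin might partly mean more receptor, so I will also compare each phospho/total ratio with that of wild type in the same medium. If the ratio is higher, my justifying sentence can say that the blot supports more activation per receptor. If both bands rise in step, it should point to abundance.

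Growth data will help me rank the candidates. I will seed 2,000 cells per well in 96-well plates in the same two media, divide viability on day 8 by viability on day 0, and express that relative to wild type.

Any variant with only a matching 10-minute blot stays on my sheet as "undetermined" until this is done. One that still matches at day 8 becomes "not detected in this model", unless S303F also fails, in which case I repeat the run. I will shortlist the variants that reproducibly exceed wild type, putting first those with both a higher ratio and more growth.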